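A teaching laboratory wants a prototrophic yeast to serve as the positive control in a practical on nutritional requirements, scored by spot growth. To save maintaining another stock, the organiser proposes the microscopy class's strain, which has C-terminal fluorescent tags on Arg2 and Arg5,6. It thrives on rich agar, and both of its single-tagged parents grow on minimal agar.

Spot washed, serially diluted double-tagged cells beside both parents and untagged cells on minimal agar with and without 1 mM arginine.

The reason follows from what growth measures. A spot grows when arginine supply meets demand. Each parent therefore shows only that one tag leaves enough synthesis, while rich agar demands none. Two tags can leave too little, making only the double require arginine. This can happen although cleavage should leave Arg2's kinase partner untagged, so known contacts cannot predict sufficiency. Genotype changes which pair fails, so test the exact strain being issued.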